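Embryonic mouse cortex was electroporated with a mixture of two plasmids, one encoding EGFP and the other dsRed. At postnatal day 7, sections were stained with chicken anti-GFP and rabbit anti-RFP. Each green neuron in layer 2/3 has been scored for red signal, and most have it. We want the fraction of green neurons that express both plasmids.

Consider how a green neuron becomes red. A fraction p truly expresses dsRed. The remaining 1 − p can also stain, because some rabbit anti-RFP antibodies recognize EGFP. If this happens with probability c, and all dsRed is detected, the observed overlap is

f = p + (1 − p)c, giving p = (f − c)/(1 − c).

At c = 1, f equals 1 whatever p is. Even complete overlap therefore cannot establish co-expression. Red-only neurons never enter the equation, so they cannot validate it.

The essential measurement is c. Process EGFP-only cortex of comparable brightness identically, with every antibody present, and count the fraction scored red. If c is near zero, f stands. Otherwise, omit anti-RFP from that control. If the red disappears, replace the antibody and recount once EGFP-only cells score negative and dsRed-only controls remain detectable. The formula gauges moderate bias, but as c approaches one its denominator vanishes and you must restain.

The evidence for cross-reaction is qualitative and concerns one antibody in culture, so c must come from your own tissue.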